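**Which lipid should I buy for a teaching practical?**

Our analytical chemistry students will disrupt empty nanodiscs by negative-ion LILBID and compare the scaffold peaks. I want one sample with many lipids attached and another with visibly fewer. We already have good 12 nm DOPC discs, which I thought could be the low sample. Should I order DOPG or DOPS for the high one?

**Best answer:** Order DMPG and make DOPC your high sample. Negative charge and hydrogen bonding do not keep extra lipid on the scaffold, so all three dioleoyl samples would look alike. PG with short saturated chains retains little more than half as much, whereas PC stays high even with those chains. Putting DMPG in 8 nm discs should widen the contrast further. Instruments may differ, so before class, check the discs by size exclusion and compare monomer peak widths at one fixed laser energy.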